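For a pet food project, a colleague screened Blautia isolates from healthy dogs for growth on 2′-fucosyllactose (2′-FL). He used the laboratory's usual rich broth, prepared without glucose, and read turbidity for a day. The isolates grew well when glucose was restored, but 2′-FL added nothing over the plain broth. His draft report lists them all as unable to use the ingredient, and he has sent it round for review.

The entries should read "undetermined" for now. Basal medium can decide whether oligosaccharide use appears at all: clostridia that seem negative in Reinforced Clostridial Medium can consume 2′-FL in yeast-Casitone. Whether Blautia behaves similarly is uncertain, but the glucose control cannot settle it, because 2′-FL requires additional enzymes or transporters.

I recommend repeating the screen for 48 hours with 1% 2′-FL in both the usual broth and yeast-Casitone. Each needs no-sugar, glucose and uninoculated controls, plus a known user. Compare growth-curve areas and acetate with the matching no-sugar cultures.

Above all, examine the spent media by thin-layer chromatography, with 2′-FL, lactose and fucose standards, even where turbidity is unchanged. Disappearance accompanied by extra growth or acid establishes use in that medium. Sugar left intact in both, while the known user consumes it, supports "use not detected".

Should a negative isolate carry a GH95 fucosidase, check for predicted secretion and for a fucosyllactose transporter before ordering more media. With neither, the gene gives little reason to blame the broth.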